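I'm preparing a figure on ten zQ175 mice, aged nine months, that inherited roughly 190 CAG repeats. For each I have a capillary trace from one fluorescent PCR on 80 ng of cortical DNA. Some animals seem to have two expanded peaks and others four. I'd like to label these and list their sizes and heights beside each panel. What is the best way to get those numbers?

Amplify every cortex again before labeling anything. Expanded peaks can shift and change height between PCRs even at your input, possibly because few of the added molecules amplify, so two versus four could be chance. Start with three to five separate reactions per mouse and run each individually, as reinjections will not reveal this variation. Scale traces to equal area, fit Gaussians and match components within each animal. Beside each panel, give mean sizes and heights, standard deviations, and the number of reactions showing each peak. Mark those that come and go as unconfirmed.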